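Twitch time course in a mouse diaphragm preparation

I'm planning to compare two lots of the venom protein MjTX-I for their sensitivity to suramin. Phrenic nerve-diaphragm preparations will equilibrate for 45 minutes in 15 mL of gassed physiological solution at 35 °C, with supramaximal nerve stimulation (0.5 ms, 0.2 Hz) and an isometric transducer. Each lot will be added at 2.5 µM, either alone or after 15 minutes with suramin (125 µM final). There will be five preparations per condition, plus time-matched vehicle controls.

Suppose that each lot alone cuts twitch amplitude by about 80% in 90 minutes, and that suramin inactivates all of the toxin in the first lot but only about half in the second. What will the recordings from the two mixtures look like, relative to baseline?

Suramin is present in fiftyfold molar excess, so nearly all of it remains free in the bath whichever lot is used. It can affect purinergic signalling and transmitter release, which raises the possibility that it changes twitches by itself. To mimic or conceal protection against an 80% loss, however, it would have to change force by tens of percent. With supramaximal stimulation at 0.2 Hz, transmission has a substantial safety margin: extra transmitter cannot recruit fibres that already fire, and a modest reduction does not silence them. A large direct effect is therefore unlikely, and both mixtures contain the same concentration. A suramin-only preparation would confirm this.

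The other consideration is that half the toxin need not produce half the effect. The second mixture leaves about 1.25 µM active, and blockade depends on both concentration and exposure time. As a rough illustration, if twitch loss were exponential with a rate proportional to concentration, 20% remaining at the full dose would become about 45% at half the dose. A lag or steeper concentration dependence would leave more. This affects the exact endpoint but is unlikely to alter the ordering.

The first mixture should therefore stay near baseline, tracking the vehicle controls with only their slight rundown. The second should show a later, slower decline, ending between the controls and toxin alone, at roughly half of baseline after 90 minutes rather than 20%. Its amplitude indicates partial protection, but converting that into a fraction neutralised would require a concentration-response curve.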